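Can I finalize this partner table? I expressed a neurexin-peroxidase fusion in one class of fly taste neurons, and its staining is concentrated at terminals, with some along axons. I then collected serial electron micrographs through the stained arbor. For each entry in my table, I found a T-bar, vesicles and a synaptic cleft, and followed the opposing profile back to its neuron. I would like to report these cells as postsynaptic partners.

A hasty table would mistake touching cells for connected cells if it came from synthetic Notch labeling. There, neurexin ligands can label non-partners despite active-zone enrichment, so you choose the targeting domain by testing known non-partners. Labs report mixed outcomes, so run that check if you ever adopt such tracing.

Your fusion only identifies the donor, however. Each partner was assigned from a visible synapse, and stain on a shaft cannot create one. Proofread the reconstructions as usual, count synapses per cell, and report your anatomical partners.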